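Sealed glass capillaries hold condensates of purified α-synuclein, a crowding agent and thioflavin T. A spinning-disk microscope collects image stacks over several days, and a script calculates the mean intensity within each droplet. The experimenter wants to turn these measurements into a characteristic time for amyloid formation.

The usual approach waits for droplets to brighten, but they glow from the outset and can look unchanged while amyloid accumulates. Instead, measure a matching whole sample in a fluorometer, capturing fibrils wherever they grow. After blank subtraction, F(t) = F0 + A(t), where F0 is the fresh-condensate signal and A is the gain on ageing. At the plateau, A = Fplateau − F0, so the completed fraction of signal change is f = (F(t) − F0)/(Fplateau − F0). For rises clearly exceeding drift, report when f = 0.5, and confirm new, unbranched fibrils by electron microscopy.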